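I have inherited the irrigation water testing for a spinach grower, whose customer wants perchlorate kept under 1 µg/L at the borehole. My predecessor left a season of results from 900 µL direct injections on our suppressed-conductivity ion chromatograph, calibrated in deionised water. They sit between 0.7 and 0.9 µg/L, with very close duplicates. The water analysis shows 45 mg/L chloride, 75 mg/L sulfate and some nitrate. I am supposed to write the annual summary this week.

Each of these numbers comes from integrating a tiny peak on the tail of a huge one made by the common anions. The standards have no such tail. At this level the samples could read a third to a half low, and duplicates would share the error. Bigger injections and lower concentrations both make it worse.

I therefore need recovery before I write anything. Other laboratories' findings are mixed, so I should check ours. I will match the borehole's anions in perchlorate-free water, spike at 1 and 5 µg/L, and divide each area by that of its deionised-water counterpart at 500, 700 and 900 µL.

The old readings get divided by the low spike's recovery at 900 µL, since the high spike would flatter them. Supposing it is 0.65, even 0.7 becomes about 1.1 µg/L. I would then report probable exceedances and request mass spectrometry.

For future samples I want 85–115% recovery with adequate sensitivity. Failing that, I will try barium/silver/hydrogen-form cartridges, validated at 1 µg/L with treated blanks and spikes.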